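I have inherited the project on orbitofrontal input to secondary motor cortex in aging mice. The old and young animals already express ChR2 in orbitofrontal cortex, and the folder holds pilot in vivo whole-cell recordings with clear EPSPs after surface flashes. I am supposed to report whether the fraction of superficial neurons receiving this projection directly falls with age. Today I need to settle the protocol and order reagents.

An EPSP alone could come through a neighbor, so I need to stop spiking. My reflex is tetrodotoxin (TTX) with 4-AP, but that comes from slices. In vivo, brightly lit terminals still release under TTX alone, so I can leave the convulsant out.

I will take baselines with 2 ms pulses at 20 mW over 400 µm, then apply 1 mM TTX topically, since a bath dose might miss deep neurons. After current injection stops producing spikes, any EPSP that remains counts as direct. I also need NBQX (20 mM) and AP5 (30 mM) to verify some survivors, and histology to exclude local expressing somata.

About 15 cells should show which baseline latency divides the groups. I expect roughly 5 ms, and if the split is clean, later cells need only the same light.

I cannot assume this transfers to old tissue, so I will calibrate each age separately. Weak expression could masquerade as lost connections. If a known direct input fails, I will check light and expression before thinking about 4-AP.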